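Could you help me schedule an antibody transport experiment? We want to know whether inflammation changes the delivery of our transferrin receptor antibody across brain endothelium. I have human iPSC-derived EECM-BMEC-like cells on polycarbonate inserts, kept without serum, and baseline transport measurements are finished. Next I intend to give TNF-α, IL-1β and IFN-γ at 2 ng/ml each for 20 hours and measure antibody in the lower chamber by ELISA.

Put a much lower dose series first on your schedule. On membrane chips, these cells become activated around 10 pg/ml of each cytokine, usually lose their barrier around 25, and start disappearing by 50. At 2 ng/ml, your ELISA could simply measure antibody passing through bare filter. Those thresholds rest on a single line and platform, so check them on your inserts.

1. Treat the apical side with 0, 1, 10, 25, 50 and 100 pg/ml per cytokine for your 20 hours.
2. Establish coverage before measuring transport. Polycarbonate images poorly, so examine parallel transparent inserts live, edge to edge, and count nuclei on your usual filters too.
3. Measure lucifer yellow passage for an hour. Obtain endothelial permeability from 1/Pe = 1/Ps − 1/Pm, where Ps is permeability with cells and Pm is that of a coated, empty insert.
4. Compare ICAM-1 with that day's untreated cultures, and list any inserts too injured to test.

Run the antibody at a dose that raises ICAM-1 with full coverage and little extra leak.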